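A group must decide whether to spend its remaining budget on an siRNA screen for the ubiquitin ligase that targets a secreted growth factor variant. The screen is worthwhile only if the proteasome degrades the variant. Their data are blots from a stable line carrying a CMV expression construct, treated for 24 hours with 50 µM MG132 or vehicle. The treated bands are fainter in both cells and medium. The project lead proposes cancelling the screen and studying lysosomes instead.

**1. Do the blots justify cancelling?**

No. Extended exposure to a high MG132 dose can lower even a CMV-driven transcript, leaving severalfold less protein in both compartments. Reduced synthesis can hide blocked degradation, so the group could be abandoning a real substrate.

**2. Which measurement should precede the spending decision?**

They need transgene mRNA from the same conditions. They should run RT-qPCR with DNase, controls without reverse transcriptase and reference genes verified as stable, then calculate 2^(−ΔΔCt) against vehicle. If message and protein both declined, the blots favor neither project. The reversal rests on limited evidence and could reflect toxicity, so they must check it in their line.

**3. What would justify funding the screen?**

They should find an exposure within about 1–10 µM and 2–8 hours that accumulates polyubiquitin while maintaining transcript and viability. They should then run a short chase, accounting for lysate, medium and pellet. Slower protein loss with both MG132 and epoxomicin would support proteasomal degradation and make a ligase search reasonable.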